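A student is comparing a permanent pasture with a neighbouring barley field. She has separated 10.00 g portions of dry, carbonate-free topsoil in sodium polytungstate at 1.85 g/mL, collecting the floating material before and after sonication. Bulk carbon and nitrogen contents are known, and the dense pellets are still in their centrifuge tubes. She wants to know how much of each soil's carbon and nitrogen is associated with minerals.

Such pellets form when minerals sink through a concentrated sodium solution, so they emerge loaded with sodium and soaked in salt.

**1. Should she rinse them before analysis?**

No. As the salt is diluted, pH rises, and particles probably disperse while organic matter dissolves. Three washes can discard roughly a tenth of total soil carbon. The richer soil may lose more, distorting her comparison. She should aspirate the liquid, dry each unwashed pellet to constant mass at about 50 °C, weigh it and grind all of it.

**2. Which mass belongs in the calculation?**

She needs the mass including salt, because the analyser measures that same mixture and the dilution cancels.

Pool C (g/kg soil) = measured C (g/kg fraction) × salty fraction mass / 10.00 g.

Nitrogen is calculated likewise.

**3. What must she check?**

She should confirm that the reagent powder has negligible C and N, since standard polytungstate can carry nitrogen, and agree the salty samples with the analyser operator. Summed pools should approach the bulk contents. Nitrogen recovery above 100% suggests contamination.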